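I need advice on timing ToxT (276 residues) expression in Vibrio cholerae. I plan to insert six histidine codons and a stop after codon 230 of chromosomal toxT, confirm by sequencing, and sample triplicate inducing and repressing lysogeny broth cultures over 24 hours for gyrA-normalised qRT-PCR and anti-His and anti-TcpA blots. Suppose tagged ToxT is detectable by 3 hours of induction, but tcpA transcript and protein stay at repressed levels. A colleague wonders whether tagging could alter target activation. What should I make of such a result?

The stop after codon 230 is the critical detail, because it removes the last 46 of ToxT's 276 residues. ToxT is an AraC-family activator whose C-terminal domain binds DNA through two helix-turn-helix motifs, and this truncation cuts into the second. The product can still appear on an anti-His blot, but it is very unlikely to activate the tcpA promoter. Since you are altering the only copy, the strain will effectively be a toxT null.

Your colleague is therefore right to question the construct, although the lost residues matter far more than the histidines. Flat tcpA transcript and protein are what this mutant should give, and they are no evidence for a natural delay or an extra layer of regulation. Even the ToxT time course may mislead, because truncation can alter stability and removes the positive feedback from tcpA promoter readthrough into toxT.

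Measure toxT and tcpA transcripts and TcpA in the untagged parent alongside, which also checks that your induction works. For protein timing, use anti-ToxT or a full-length tagged version that behaves like the parent.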